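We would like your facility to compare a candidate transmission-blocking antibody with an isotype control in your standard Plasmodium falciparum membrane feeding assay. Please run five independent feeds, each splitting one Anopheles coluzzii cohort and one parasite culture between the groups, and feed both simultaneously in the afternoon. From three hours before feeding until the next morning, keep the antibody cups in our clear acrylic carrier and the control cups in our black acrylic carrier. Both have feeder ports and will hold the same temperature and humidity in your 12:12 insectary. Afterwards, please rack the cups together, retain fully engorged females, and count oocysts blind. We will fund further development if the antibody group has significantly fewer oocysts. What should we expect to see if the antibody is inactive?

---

An inactive antibody should give the same oocyst counts as the isotype control only if the mosquitoes are otherwise treated alike. Splitting one cohort and one culture takes care of batch variation, and simultaneous feeding removes differences in gametocyte age. A clear box could warm up under lamps, but you have matched temperature and humidity, so I would set that aside too.

The carriers still differ in the light they admit. Your antibody mosquitoes would see a normal afternoon, while the controls would enter darkness three hours before feeding and stay there. Anopheles coluzzii bites at night, so darkness could make the controls feed more readily. Keeping only fully engorged females removes most of that difference, although meal sizes can still vary.

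It does not remove what light does to the mosquito itself. Light and the circadian clock regulate mosquito physiology, including digestion and immune activity. The unequal lighting would cover the meal, gamete formation and fertilization, and early ookinete development, when few parasites survive and modest changes in the gut can alter the final count. Racking the cups together the next morning cannot restore parasites already lost. Nor will blinding or five feeds help, because every feed pairs the antibody with the same lighting. Replication would just make a carrier effect more likely to reach significance.

So even with an inactive antibody, there is a real risk that you would see fewer oocysts in the antibody group and fund it. That direction is my best guess, since the darkened controls are closer to natural feeding conditions. I am unsure of the size, but confident that this design cannot separate lighting from antibody activity. Please put both groups in the same type of carrier, or divide each group equally between the two if both must be used. With that change, an inactive antibody should give an oocyst ratio near one across the five feeds, and a significant reduction would be a sound basis for your decision.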